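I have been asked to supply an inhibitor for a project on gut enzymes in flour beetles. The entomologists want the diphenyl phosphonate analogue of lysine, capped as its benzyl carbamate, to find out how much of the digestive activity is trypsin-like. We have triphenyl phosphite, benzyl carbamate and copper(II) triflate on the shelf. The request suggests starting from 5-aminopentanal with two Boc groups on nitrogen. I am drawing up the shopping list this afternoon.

I will plan around 5-azidopentanal instead. The second Boc blocks ring closure but may not survive the Lewis acid, and I would expect 5% at best. The azide should give around 60–70%, though I will check that thinly supported figure with a pilot.

Triphenyl phosphite calls for catalytic copper triflate in dichloromethane, for 16 hours at room temperature. About three days with polymer-supported triphenylphosphine in wet THF will then free the amine. Because azides can explode, I will remove inorganic azide first, shield my small batches and avoid distillation.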